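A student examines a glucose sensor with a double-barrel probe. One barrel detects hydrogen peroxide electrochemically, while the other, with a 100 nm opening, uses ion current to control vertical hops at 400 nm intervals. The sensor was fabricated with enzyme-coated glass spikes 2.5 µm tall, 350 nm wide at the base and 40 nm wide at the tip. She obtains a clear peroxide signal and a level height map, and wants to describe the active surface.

Each height marks where the ion current fell to its setpoint during an approach.

**Does a level map establish a level sensor?** It does not. Sharp spikes with walls almost parallel to the probe scarcely reduce current, so their whole height can go unrecorded.

**What should she change?** She should lean the probe and hopping direction toward the walls' normal, hop farther than height/sin θ, where θ is elevation above the substrate, and transform into substrate coordinates.

**How can she check this?** Evidence is sparse, so she should scan known spikes and examine them afterward for contact damage.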